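Can a sampling time be carried from one method to another? In fruit fly brains, firing triggered by light switches on certain genes within an hour. Potassium chloride induces them more slowly, for unknown reasons, so the same harvest time makes it seem a feeble stimulus. Changing how a process is driven can change when it should be measured.

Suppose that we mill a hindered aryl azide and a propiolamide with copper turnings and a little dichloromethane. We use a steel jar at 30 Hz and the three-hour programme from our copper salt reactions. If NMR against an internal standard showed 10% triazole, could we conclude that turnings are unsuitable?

The driving agent has changed while the deadline has not, and one early reading cannot separate a low rate from a low ceiling. The turnings stand where potassium chloride stood, and their capacity may be underestimated. We could conclude only that these conditions give little in three hours.

With copper mesh, limited evidence shows that sodium ascorbate and longer milling together can raise a bulky pair's yield severalfold, even though the copper starts as metal. For turnings this remains a suspicion. To settle it, run jars with and without one equivalent of ascorbate, measuring each at three, six and eight hours. Compare copper sources at equal times, and withhold rejection while conversion is climbing.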